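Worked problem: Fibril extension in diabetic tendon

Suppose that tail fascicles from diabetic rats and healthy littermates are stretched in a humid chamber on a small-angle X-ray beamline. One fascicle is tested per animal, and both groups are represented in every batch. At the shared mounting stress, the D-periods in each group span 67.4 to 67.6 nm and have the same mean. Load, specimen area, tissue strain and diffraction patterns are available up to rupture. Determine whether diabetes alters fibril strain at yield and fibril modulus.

A hurried answer might reject percentage strain simply because diabetic collagen is glycated, and so discard a sound measure. Strain becomes ambiguous when groups begin at different periods, as can happen after strong methylglyoxal treatment, which may shorten the repeat by 1–2 nm. A larger strain may then reflect only a shorter start. In this problem, the mounting periods have the same mean and the same narrow range, so the conventional calculation is appropriate.

First, convert each pattern to fibril strain, ε = (D − D₀)/D₀, using that fascicle's period at the mounting stress as D₀.

Second, divide load by specimen area and plot this tissue stress against tissue strain. Draw a line parallel to the linear region, displaced by 0.2% strain. Its intersection with the curve defines yield.

Third, record ε at that point and examine the corresponding reflection. Peaks broaden beyond yield, and any that have divided should be fitted with two Gaussians so that the populations are described separately.

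Fourth, estimate fibril stress as tissue stress divided by fibril area fraction, which is about 0.74 for rat-tail tendon. This assumes that the matrix bears negligible load. Smooth the curve of fibril stress against ε and take its maximum slope as the modulus. With ε expressed as a fraction and stress in MPa, the modulus is also in MPa.

Finally, compare yield strain and modulus in models containing both diabetic status and batch, since stress levels can vary substantially from one batch to the next. Report the group means and their differences with confidence intervals.

The results carry their ordinary meaning. Because the groups begin at the same period, a higher or lower yield strain in the diabetic animals corresponds to a longer or shorter period at yield.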